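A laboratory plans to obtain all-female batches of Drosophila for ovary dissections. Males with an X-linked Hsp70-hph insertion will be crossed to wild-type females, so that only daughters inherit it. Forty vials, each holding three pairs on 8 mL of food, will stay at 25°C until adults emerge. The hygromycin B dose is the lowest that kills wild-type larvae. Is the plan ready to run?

Begin by asking what turns the protective gene on. In this plan nothing does, so survival depends on the trickle from an idle promoter. Such a trickle can be enough for one task and inadequate for the next, probably because the amount of product falls below what is required. Inheriting a gene then does not guarantee protection.

The sons will die as intended, but many daughters may die with them. Any survivors would all be female, making a wasteful selection look successful. Reducing the dose would risk letting sons through.

The plan therefore needs a pilot. Basal Hsp70 expression can serve for G418, puromycin and blasticidin, yet hph needs induction at a site where those three do not. Position matters too, and the loss for this X insertion must be measured.

Twenty-four hours after adding the parents, stand the vials three-quarters deep in a 37°C bath for 30 minutes, then return them to 25°C. Repeat on days 3, 5 and 7, and remove the parents. Compare heated and unheated vials across a dose series including vehicle, using four vials per condition for both the cross and wild type. Adopt the lowest dose that kills all non-carriers while leaving about as many daughters as equally heated vehicle vials.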